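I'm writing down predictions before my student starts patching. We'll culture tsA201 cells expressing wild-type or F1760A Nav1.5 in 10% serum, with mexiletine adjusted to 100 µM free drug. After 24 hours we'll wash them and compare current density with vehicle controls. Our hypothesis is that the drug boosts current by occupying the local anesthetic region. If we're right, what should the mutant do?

Serum binding would be most people's first question, but you have already set the dose by free concentration.

Look instead at where your mutant's credentials come from, which is a different action of the same drug. Losing the key contact for an immediate effect need not disturb one that develops over hours, probably because the protein is then bound in another conformation. So although F1760A weakens acute block, expect its current to rise after your incubation. That can happen even if your hypothesis is correct, and your student might abandon a good idea.

The mutation that removes mexiletine's enhancement is Y1767A, something known from recordings that you couldn't deduce from block. Have your student make it first. Split each transfection between drug and vehicle, confirm full availability near −140 mV, and compare the resulting current density ratios across constructs. Write down three predictions: above one for wild type, above one for F1760A, and close to one for Y1767A.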